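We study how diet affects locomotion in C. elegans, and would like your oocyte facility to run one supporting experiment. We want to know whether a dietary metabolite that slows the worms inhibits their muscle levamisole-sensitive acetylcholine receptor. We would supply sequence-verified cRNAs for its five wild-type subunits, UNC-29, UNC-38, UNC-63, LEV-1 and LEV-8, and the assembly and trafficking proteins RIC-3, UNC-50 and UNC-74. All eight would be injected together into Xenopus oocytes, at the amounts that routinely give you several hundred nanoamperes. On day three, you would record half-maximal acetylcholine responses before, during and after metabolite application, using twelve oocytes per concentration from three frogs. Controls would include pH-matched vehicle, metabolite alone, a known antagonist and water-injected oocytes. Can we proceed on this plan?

What we'd record is the current with metabolite as a fraction of the current without it. For that to report receptor inhibition, the right receptor has to assemble, its response has to be stable, and the current has to be passing through it.

Assembly seems safe. You have all five subunits and the three helpers, at amounts that already work here, and each oocyte serves as its own reference for expression. Rundown or desensitisation could mimic inhibition, but the response after washout addresses that. Acidity is covered by the matched vehicle, and a current evoked by the metabolite itself would appear when it is applied alone. Half-maximal acetylcholine also leaves room to see either competitive or noncompetitive block.

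Is all the current going through the receptor, then? Here I'm relying on known properties of the system: this receptor admits calcium, and Xenopus oocytes have abundant calcium-activated chloride channels. In ordinary calcium-containing saline, those channels can supply a sizeable share of the acetylcholine response. A metabolite that blocked them would give a reversible, concentration-dependent reduction while leaving your receptor untouched.

Let me see whether any control would catch that. Water-injected oocytes have no receptor to admit the calcium, and metabolite alone meets chloride channels that are mostly closed, so both would look clean. The known antagonist removes the receptor current and the chloride current together, so it would behave as expected too. This possibility survives. I can't say your metabolite does it, and it probably doesn't, but various fatty acids and polyphenols inhibit these channels, so it is a credible risk for something dietary.

Fortunately, removing it takes no extra experimental arm. Loading the oocytes with the calcium chelator BAPTA-AM for a few hours before recording suppresses the chloride component, and if our routine currents are already obtained that way, nothing changes. Otherwise they will shrink somewhat but should remain measurable.

So let's proceed with your injections, numbers and controls, recording from BAPTA-loaded oocytes. I'd then be confident reading a reversible reduction as inhibition of the receptor.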